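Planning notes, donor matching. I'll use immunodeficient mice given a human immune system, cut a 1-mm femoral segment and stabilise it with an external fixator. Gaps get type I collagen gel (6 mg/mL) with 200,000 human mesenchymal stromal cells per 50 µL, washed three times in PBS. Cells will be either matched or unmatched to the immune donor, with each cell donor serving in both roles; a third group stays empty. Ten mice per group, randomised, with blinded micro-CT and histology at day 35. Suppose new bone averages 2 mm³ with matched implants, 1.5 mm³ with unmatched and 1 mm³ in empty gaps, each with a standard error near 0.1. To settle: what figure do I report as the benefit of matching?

Let's follow the cells from the flask to the scan. We wash them three times, leaving most culture serum behind, and suspend them in collagen. A 1-mm mouse femoral gap holds only a few microlitres, so much of a 50 µL preparation would stay outside it, and some implanted cells will die or wander off. Could that delivery loss create our difference? It would have to fall systematically on one group, yet we use the same preparation and the same cell donors in both roles. Any extra loss because the immune system attacks unmatched cells is part of the effect we want to measure.

Next we follow the collagen. It can be resorbed, or host cells can enter it and lay down bone, so the carrier might earn some of the credit we give the cells. With no gel-only group, we can't divide the gain over empty gaps between gel and cells. But both implant groups receive the same gel. Even if it explained the entire 0.5 mm³ advantage of unmatched implants over empty gaps, the difference between matched and unmatched implants would stand. Unmineralised collagen also won't register as bone on micro-CT.

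Finally we reach the mineral, which may have been deposited by human cells or by mouse cells responding to them. The scan counts both, and that suits us, since our outcome is total new bone whoever made it.

So we report matched minus unmatched: 0.5 mm³ more new bone at day 35, about 33% above unmatched implants. The standard error of that difference is about 0.14 mm³, giving a 95% confidence interval of roughly 0.2 to 0.8 mm³ for the donors tested. The 1 mm³ gain over empty gaps describes the whole matched implant, including its carrier, and should be reported separately.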